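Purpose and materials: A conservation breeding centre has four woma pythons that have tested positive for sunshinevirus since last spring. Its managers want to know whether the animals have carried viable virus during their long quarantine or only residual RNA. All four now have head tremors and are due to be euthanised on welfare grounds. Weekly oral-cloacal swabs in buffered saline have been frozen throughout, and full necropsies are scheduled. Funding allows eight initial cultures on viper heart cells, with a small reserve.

Allocation: We will rank each woma's swabs by qPCR across the whole quarantine and culture the strongest, because loads fluctuate and tend to decline late. The fluid will be vortexed, clarified and filtered at 0.45 µm, and the medium will include antibacterials and antifungals. Each animal's second culture will receive clarified homogenate of pooled liver and kidney.

Brain and lung will go to histology. Although tremors make brain the intuitive inoculum, in long-infected carpet pythons it is regularly damaged without yielding virus. That guidance rests on limited evidence and may not transfer to womas, so we will record recovery by specimen type and freeze spare tissue, including brain, for checking.

Endpoint: Cultures will be passaged weekly alongside material from uninfected pythons. Syncytia with qPCR-positive supernatant will count as isolation. Two failures in one animal will trigger culture of another high-load swab.

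Interpretation: A swab isolate will establish infectious shedding on its collection date, without locating virus in any lesion. Negative organ cultures will not be read as clearance.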